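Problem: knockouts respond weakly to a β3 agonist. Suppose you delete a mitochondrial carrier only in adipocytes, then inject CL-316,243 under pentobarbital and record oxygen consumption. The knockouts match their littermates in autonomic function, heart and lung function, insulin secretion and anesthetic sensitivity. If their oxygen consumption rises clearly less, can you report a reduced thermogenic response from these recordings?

These traces arise when drug, oxygen and fuel reach fat and its cells raise their respiration. In mice born with body-wide sympathetic loss, the rise can be blunted under pentobarbital even though brown fat tests normal, so those animals need measuring awake. Your deletion is confined to adipocytes, and autonomic function, heart and lungs, insulin secretion and anesthetic sensitivity are all normal. The anesthetized assay therefore suits your mice. Compare genotypes as usual, accounting for sex and body weight, and report the reduced response to the agonist.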